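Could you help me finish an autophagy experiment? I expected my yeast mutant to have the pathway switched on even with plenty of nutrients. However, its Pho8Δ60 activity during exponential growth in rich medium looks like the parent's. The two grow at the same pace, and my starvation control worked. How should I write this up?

Calling the mutant inactive now could dismiss real autophagy. Rapid division spreads activated reporter among new cells, pushing it toward background even when strains grow alike. Your starvation control escapes that dilution.

Treat triplicate log-phase cultures of both strains with fresh 200 mM hydroxyurea to block division. Assay activity per protein initially and after four and eight hours. Look for accumulation in the mutant only, and confirm continued TORC1 activity by phospho-Sch9 blot. Evidence for this test is limited to one allele, but without it, describe your result as inconclusive.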